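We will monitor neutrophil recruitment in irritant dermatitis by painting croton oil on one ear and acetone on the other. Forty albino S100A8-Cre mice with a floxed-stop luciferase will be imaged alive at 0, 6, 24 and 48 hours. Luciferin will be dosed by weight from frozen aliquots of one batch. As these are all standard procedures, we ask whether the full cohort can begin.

Variation between luciferin lots is the usual objection to serial imaging, and the single aliquoted batch answers it.

Less secure is the assumption that light from the site belongs to the cells arriving there. A permanent genetic label marks every cell that has ever activated it, along with its descendants. If resident tissue is among them, newcomers must be detected on top of an existing glow, however specific the label is said to be.

Exposed skin glows in this line before any challenge, possibly through expression in keratinocytes. That may be why, in uveitis, it gives no trustworthy difference between the eyes of living mice even when the infiltrate is nearly 80% neutrophils. LysM-Cre, though broader, is the driver that works there. In an ear, skin is the very tissue being measured. It could dilute the contrast and hide recruitment, or brighten with irritation and be mistaken for it.

I would hold back the forty mice. The ranking from the eye is thinly supported and may not apply to ears, so pilot a few animals of each line and judge them by live contrast. Include baselines and mice given only acetone. Because background can drift, divide the difference between ears by head fur flux at each session. Count ear leukocytes by flow cytometry at matching times, which will also give the neutrophil share of the infiltrate. Start the cohort only with a driver whose score exceeds both controls and rises and falls with those counts.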